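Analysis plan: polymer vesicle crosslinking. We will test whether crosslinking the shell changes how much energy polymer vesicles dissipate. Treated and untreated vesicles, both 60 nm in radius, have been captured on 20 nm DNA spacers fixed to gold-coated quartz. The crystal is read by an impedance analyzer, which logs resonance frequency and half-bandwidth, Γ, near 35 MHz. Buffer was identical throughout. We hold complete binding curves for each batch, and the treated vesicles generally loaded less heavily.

A quick ranking by bandwidth shift per hertz would credit crosslinking with an effect of lighter loading. For spheres on spacers, |Δf| tracks coverage while damping grows roughly as coverage^0.85, whichever electronics read the crystal. Halving the load raises the ratio about 10%, and extrapolating to zero preserves most of that error.

We will therefore proceed as follows.

1. Zero both channels immediately before capture. Calculate ΔD = 2ΔΓ/f, where f is that overtone's resonance frequency, and normalize Δf identically throughout.
2. Bin the binding data, excluding points near noise or drift, and confirm that log ΔD against log |Δf| has a slope near 0.85.
3. Fit ΔD = a|Δf|^0.85, changing the exponent only if all batches support another common value.
4. Confirm that ΔD/|Δf|^0.85 is flat and that a holds over a shared frequency window.

The primary outcome will be a, reported with its exponent, units and range. Larger values mean more dissipation at equal frequency shift. Should slopes differ between batches, we will compare ΔD at matched |Δf|.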